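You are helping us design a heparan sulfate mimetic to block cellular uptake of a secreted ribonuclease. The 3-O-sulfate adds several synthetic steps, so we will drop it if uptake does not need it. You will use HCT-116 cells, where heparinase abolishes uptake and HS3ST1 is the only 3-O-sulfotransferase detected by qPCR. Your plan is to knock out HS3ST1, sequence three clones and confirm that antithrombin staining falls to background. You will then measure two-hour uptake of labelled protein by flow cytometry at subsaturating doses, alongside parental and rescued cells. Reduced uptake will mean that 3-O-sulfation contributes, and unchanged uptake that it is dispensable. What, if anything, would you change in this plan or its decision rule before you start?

Heparinase abolishes uptake, so these cells are a sensible place to ask which features of heparan sulfate matter. The question is whether the knockout will tell us about the 3-O-sulfate alone.

Clones can vary in endocytosis or carry unintended edits, but three clones and a rescue deal reasonably with that. Excess protein could conceal weaker binding, but the doses are subsaturating. Flow cytometry can count surface protein as internalised, yet losing a necessary binding site should lower both signals, so that is unlikely to reverse our decision.

An unchanged result needs more thought. The qPCR describes the parental cells, whereas the knockouts will have grown for weeks after editing. Another isoform might be induced, or a scarce one might already contribute. Antithrombin would not necessarily reveal this, because it recognises a particular 3-O-sulfated motif, the kind HS3ST1 makes well. Products of enzymes such as the HS3ST3 isoforms can escape it while still binding other proteins. Background staining therefore shows that antithrombin sites are gone, which is narrower than showing that all 3-O-sulfate is gone.

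The chains could also gain sulfate at other positions, offsetting a real loss of affinity. Rescue would not expose either problem, because parental, knockout and rescued cells could all show the same uptake. These are only risks, and the qPCR makes them less likely, but they bear directly on the result that would make you drop the group.

I would keep the experiment and tighten the rule. Count reduced uptake as a contribution when rescue restores it. If uptake is unchanged, make one further check, comparing parental and knockout heparan sulfate by mass spectrometry with 3-O-sulfated standards, including those antithrombin misses. Drop the group if 3-O-sulfate is undetectable and the remaining sulfation is similar, and otherwise treat the result as unresolved. I am fairly confident in that rule for cellular uptake, though it cannot predict the mimetic's potency.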